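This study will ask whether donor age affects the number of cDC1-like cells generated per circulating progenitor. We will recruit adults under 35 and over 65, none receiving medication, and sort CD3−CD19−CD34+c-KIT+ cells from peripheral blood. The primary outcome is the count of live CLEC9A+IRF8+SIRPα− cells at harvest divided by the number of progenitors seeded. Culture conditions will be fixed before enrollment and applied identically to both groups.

The usual first choice would be cytokine pre-expansion followed by OP9/OP9-hDLL1 culture. Non-mobilized progenitors can falter at both stages, leaving too few cells to compare. We will therefore seed them immediately onto irradiated human bone marrow mesenchymal stromal cells and OP9-hDLL1 (3:1), with FLT3L and supporting cytokines. We anticipate approximately 100-fold growth, an order of magnitude above OP9-only stroma, with a higher cDC1-like percentage. Since reports from different laboratories conflict, a split-sample pilot will check the feeder choice and fix a harvest day between 14 and 21.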